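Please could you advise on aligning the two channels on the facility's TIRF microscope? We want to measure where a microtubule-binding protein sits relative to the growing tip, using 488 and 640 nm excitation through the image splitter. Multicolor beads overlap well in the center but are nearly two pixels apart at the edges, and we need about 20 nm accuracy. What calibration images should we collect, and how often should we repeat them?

Collect a bead map covering the whole field and fit a position-dependent transform. Your edge mismatch is typical of magnification differences and distortion, which a simple shift cannot correct.

Use sparse 100 nm TetraSpeck beads on the same type of coverslip, in imaging buffer, with your experimental filters and focus. After an hour's warm-up, focus both channels and lock the splitter. Take 20 to 50 fields, moving the stage to gather about 1,000 bright, unsaturated bead pairs, including the corners.

Localize them with 2D Gaussians and fit a second- or third-order polynomial, applying it to coordinates rather than resampling images. Test on beads excluded from the fit, aiming for 10 nm error or less. If residuals remain patterned, use a local weighted mean transform or crop the edges.

Make a map every session and whenever the splitter or filters are touched. Check a bead field hourly and at the end, remapping if the error exceeds about 10 to 15 nm. A few beads in each chamber let you correct drift between maps.

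Finally, acquire both channels simultaneously, since a tip growing at 50 nm/s moves 10 nm in 200 ms, and check bleed-through with single-color samples. Locating the tip may be your largest error, so fit its profile with an error function and average many tips growing in different directions, which also cancels residual offset.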